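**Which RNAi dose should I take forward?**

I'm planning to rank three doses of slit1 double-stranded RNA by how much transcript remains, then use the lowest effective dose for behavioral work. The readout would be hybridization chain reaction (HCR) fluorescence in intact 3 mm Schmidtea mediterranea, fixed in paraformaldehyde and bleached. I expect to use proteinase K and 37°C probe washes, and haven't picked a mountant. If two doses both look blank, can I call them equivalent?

**Best answer:** You can't with that preparation, because weak staining can push different amounts of leftover RNA below detection. Recover the signal before ranking anything.

For slit1 in little bleached Schmidtea, dropping the wash temperature to 23°C buys roughly a threefold increase. Hybridize at 37°C as before, then do four cool washes lasting half an hour apiece. Also swap your digestion for DEEP-Clear S1 depigmentation solution (30 minutes, 37°C, after bleaching), which lights up the interior far better and more evenly. Choose 80% glycerol for the slides. Scale S4 kills HCR fluorescence in these worms, so even your controls would look knocked down.

Process every dose alongside control-RNAi animals, and compare matching deep planes at identical settings, subtracting background from probed tissue that lacks slit1.

**Reply:** Interesting! Does anybody actually know why the cooler wash and the mountant matter so much?

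**Answer:** Neither has a confirmed explanation. You don't need one to benefit, so wash every group at 23°C and mount them all in glycerol.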